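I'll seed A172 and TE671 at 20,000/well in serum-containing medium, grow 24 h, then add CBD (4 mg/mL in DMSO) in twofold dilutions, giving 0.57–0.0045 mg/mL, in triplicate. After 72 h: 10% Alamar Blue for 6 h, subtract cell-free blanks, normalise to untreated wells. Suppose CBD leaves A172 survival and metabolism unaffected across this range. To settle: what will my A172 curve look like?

I first need to know how much solvent comes with the CBD. Reaching 0.57 mg/mL from a 4 mg/mL stock is only a sevenfold dilution, so the top well contains about 14% DMSO. Assuming serial dilution in medium, the rest contain roughly 7.1, 3.6, 1.8, 0.9, 0.45, 0.22 and 0.11%.

Against that, most lines tolerate roughly 0.1–0.5% for three days, grow more slowly at 1–2%, and suffer severely above about 3–5%. My top dose is around 2 M DMSO, enough to injure cells within hours. Untreated controls contain none, so normalising to them assigns all this damage to CBD.

I also wonder whether the dye runs out. In a 96-well plate, 20,000 cells will probably reach confluence within four days, and six hours could consume much of the resazurin. That could hide mild inhibition and broaden the upper plateau, but it cannot make dead wells look alive.

So I expect a falling, roughly sigmoidal A172 curve even though CBD does nothing. As rough estimates, it will sit near 100% at 0.0045–0.018 mg/mL, dip slightly to moderately at 0.036–0.071, fall steeply around 0.14, and approach zero at 0.285–0.57. The apparent IC50, somewhere near 0.1–0.15 mg/mL, would belong to DMSO. I would run a matched DMSO series, which should overlay this curve, then use a stronger stock and lower top dose to hold DMSO constant at 0.5% or less. The present top dose, about 1.8 mM, far exceeds CBD's aqueous solubility anyway.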